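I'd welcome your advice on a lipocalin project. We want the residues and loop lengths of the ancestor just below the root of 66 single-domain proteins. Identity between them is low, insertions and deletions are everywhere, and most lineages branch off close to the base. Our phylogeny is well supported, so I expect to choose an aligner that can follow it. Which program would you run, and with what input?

My choice would be MAFFT L-INS-i. Along with E-INS-i, it recovers deep ancestors best in simulated families as divergent, gappy and star-like as yours, and I would start by assuming the same for lipocalins. Following the phylogeny is no assurance of quality: in those families, even the true tree lowers near-root accuracy with PAGAN and Clustal Omega, so leave it out if you use either. It raises PRANK's accuracy, so include it there. Run `mafft --localpair --maxiterate 1000` on the sequences alone, then reconstruct your node from the untrimmed output and your phylogeny.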